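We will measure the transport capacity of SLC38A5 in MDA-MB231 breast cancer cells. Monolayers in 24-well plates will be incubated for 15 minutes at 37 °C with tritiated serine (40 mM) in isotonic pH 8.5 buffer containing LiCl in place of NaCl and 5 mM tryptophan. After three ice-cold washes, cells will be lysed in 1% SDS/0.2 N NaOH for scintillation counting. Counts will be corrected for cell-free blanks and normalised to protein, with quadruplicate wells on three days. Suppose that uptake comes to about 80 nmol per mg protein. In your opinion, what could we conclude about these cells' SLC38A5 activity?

If I imagine this number proving wrong despite clean blanks and tight replicates, I arrive at the assumption that all cell-associated serine entered through SLC38A5. Lithium, alkaline pH and tryptophan favour that transporter, which tolerates lithium and exports protons. But its Km for serine is roughly in the low millimolar range, so at 40 mM it is long saturated, while low-affinity routes and nonsaturable entry keep growing. Cell-free blanks see none of those.

Could that background be large enough to matter? Taking roughly 5 µL of cell water per mg protein, 80 nmol/mg means about 16 mM inside, well below the outside concentration, so no concentrative transport is needed to explain it. With roughly 0.1 mg protein per well, the whole signal equals just 0.2 µL of uptake buffer. Three washes should remove most extracellular label, but even modest entry through other routes could supply much of that amount.

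I also doubt that 15 minutes gives an initial rate. With that much serine inside, efflux and exchange are probably appreciable, so dividing by time would not give a maximal velocity.

I would conclude only that total serine accumulation is about 80 nmol/mg in 15 minutes. It cannot be reported as SLC38A5 capacity, and background is probably substantial. To measure capacity, I would use roughly 0.1 to 10 mM serine over a verified linear interval, subtract uptake in matched buffer with NMDG chloride replacing LiCl, fit the saturable component, and confirm its identity by SLC38A5 knockdown.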